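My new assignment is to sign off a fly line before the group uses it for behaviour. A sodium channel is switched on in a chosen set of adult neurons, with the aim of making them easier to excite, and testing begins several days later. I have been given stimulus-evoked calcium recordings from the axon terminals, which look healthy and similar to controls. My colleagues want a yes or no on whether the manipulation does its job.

What would justify a yes? I would have to see more spikes for the same input on the day of testing. Terminal calcium cannot tell me that, because over several days it can normalise even when firing has all but disappeared. This is known for NaChBac in Kenyon cells, and I do not know how widely it applies. The same channel excites some other neurons, so I have to measure ours.

The deciding experiment is in vivo whole-cell recording at the soma after the full induction period. I want roughly ten expressing cells and ten from identically treated animals lacking the transgene. I'll set the baseline near −60 mV and run one-second injections, −40 to +100 pA in 10 pA increments, shifting that range if controls do not spike consistently.

Somatic spikes are easy to miss, so I'll review detections by eye and accept only quick, narrow ones. Any plateau outlasting 100 ms is scored apart. My comparisons are firing at each current, highest rate and input resistance, the last to see whether leak could explain poor firing.

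Next comes the channel's own current. For NaChBac, that means voltage steps from −100 mV up to +30 mV, smoothing with a 50 ms moving median, subtracting the level in the closing 100 ms, and reading the inward peak in the opening 100 ms. I'll report it both including and excluding recordings below 0.8 GΩ, where it may be hidden.

Cell-body imaging is my supporting evidence, or my fallback if electrodes are impractical. Every soma enters the mean ΔF/F, since thresholding would discard the very cells that went quiet.

If firing falls, my answer is no, however impressive the plateaus or terminals look. I won't assume that shorter induction fixes it. We would pick another tool and put it through these same checks.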